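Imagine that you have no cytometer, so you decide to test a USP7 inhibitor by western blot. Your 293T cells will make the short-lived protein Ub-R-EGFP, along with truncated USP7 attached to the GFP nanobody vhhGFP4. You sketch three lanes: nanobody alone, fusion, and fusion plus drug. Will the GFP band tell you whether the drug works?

It could stay strong even with an excellent drug. Held this tightly, catalytically dead USP7 can preserve the reporter almost as well as working enzyme, and your nanobody lane won't warn you. So draw a fourth lane for the dead fusion. With any other binder, look at that lane before changing the affinity. With vhhGFP4, we already know the fix: R35Q loosens binding enough to restore the drug response while still recruiting enzyme. Put it in all four lanes, confirm comparable expression, and judge the drug only once the dead lane's GFP band is faint.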